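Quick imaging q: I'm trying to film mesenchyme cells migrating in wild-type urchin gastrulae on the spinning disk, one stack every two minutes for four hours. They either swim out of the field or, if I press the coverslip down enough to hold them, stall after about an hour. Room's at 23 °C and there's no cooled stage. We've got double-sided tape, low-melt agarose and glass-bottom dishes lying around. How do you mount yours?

I'd use a protamine-coated glass-bottom dish with double-sided tape as a spacer. The stalling is probably from compression and lack of oxygen, with heat contributing if yours is a cold-water species.

Coat the glass with 1% protamine sulfate for a minute and rinse well (poly-L-lysine also works). Lay down two tape strips, add a few embryos in filtered seawater, and bridge with a coverslip fragment. One layer gives roughly 80 to 100 µm, so use two if they flatten. Leave the ends open, flood with 2 ml of seawater and put the lid on.

If they still spin, deciliate for 30 to 60 seconds in double-strength seawater, rinse, and embed in 0.7 to 1% low-melt agarose in seawater, cooled as far as it will stay liquid. Cilia regrow, so mount promptly.

Your room suits Lytechinus variegatus, is at the warm end for lividus, and is too hot for purpuratus, which needs about 15 °C. For that, circulate chilled water through tubing around the dish and measure the seawater temperature.

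Start with 2 µm steps and low laser power, and keep mounted but unimaged embryos and free swimmers nearby. If only the imaged ones stall, cut the light. If all mounted ones do, loosen the mount, and if the swimmers stall too, cool them.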